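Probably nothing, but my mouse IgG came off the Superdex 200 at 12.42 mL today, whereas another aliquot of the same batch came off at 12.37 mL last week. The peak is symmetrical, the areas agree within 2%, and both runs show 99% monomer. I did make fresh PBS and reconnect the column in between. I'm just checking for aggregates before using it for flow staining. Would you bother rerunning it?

I wouldn't rerun it. A shift of 0.05 mL is only 0.4%, well within normal variation after reconnecting a column and changing the buffer. Aggregation would show up as an earlier peak or leading shoulder, or as lost area if material had been trapped, and you have none of those.

For flow staining, spin the aliquot at 10,000 to 15,000 × g for 5 to 10 minutes at 4 °C and pipette from the top. That removes any particles formed in storage, and it is then ready to use.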